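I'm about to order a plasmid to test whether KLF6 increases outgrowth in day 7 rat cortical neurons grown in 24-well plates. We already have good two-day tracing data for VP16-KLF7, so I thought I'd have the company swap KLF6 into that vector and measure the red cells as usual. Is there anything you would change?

Yes, order untagged KLF6 with its stop codon in a CMV vector. If your red signal comes from downstream 2A-mherry, that swap could remove most of KLF6's effect, despite your success with VP16-KLF7.

Identify transfected neurons by adding a separate EGFP plasmid as one fifth of the DNA, with KLF6 or an inert control making up the other four fifths. Nearly all green cells should overexpress KLF6 in the test wells, but stain to confirm it.

This warning has limited support, so if you want the single vector, first check that it matches untagged KLF6 for growth.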